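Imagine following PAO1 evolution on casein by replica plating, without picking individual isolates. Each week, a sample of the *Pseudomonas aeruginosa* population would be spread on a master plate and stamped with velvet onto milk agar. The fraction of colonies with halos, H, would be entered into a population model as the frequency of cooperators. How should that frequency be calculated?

Both cooperators and rpoS cheaters produce halos, so their frequencies add: H = C + R. The cheaters lack the aminopeptidase PaAP and fare badly alone, but spread when rare, in my view by exploiting neighbours' PaAP while shedding the RpoS regulon's cost. R can approach 0.25 and needs its own measurement.

Transfer the same colonies lightly to ammonium-free M9 agar holding 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, adding ancestor and rpoS null patches. After 24 hours at 37°C, estimate R as the fraction of all colonies that clear milk but grow marginally or not at all here. Give the model H − R.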